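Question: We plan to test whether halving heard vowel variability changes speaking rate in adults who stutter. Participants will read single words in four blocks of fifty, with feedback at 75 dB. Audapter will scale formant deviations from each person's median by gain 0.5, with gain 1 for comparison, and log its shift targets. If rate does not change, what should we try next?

Model answer: A null result would rest on a reduction known only from the instruction given to produce it. Interventions that turn something down can leave enough for a responsive system to behave normally, so the thing seems irrelevant. Bacteria deprived of an enzyme supplying a surface sugar, for instance, still leak potassium when attacked by a protein that needs the sugar, possibly because some is still made.

Here the leftover is heard variability. Speakers may have received nearly ordinary feedback, in which case recruiting more of them or abandoning the hypothesis would be premature.

The next step is to measure delivery. Real-time attenuation can be much weaker than its setting, probably because estimation and filter errors are large beside natural deviations. Limited evidence suggests that Audapter leaves about half even at gain 0. Neither the log nor a successful magnification test can validate attenuation.

Record microphone and headphone audio at gains 0, 0.5 and 1, and track formants independently over 40–60% of the vowel. Convert to cents from each speaker's baseline median, and divide mean heard distance by mean produced distance. Repeat the experiment at whichever gain brings this ratio closest to 0.5, expecting it to lie near 0. Decide beforehand to exclude speakers whose attenuation ratio is 1 or more.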